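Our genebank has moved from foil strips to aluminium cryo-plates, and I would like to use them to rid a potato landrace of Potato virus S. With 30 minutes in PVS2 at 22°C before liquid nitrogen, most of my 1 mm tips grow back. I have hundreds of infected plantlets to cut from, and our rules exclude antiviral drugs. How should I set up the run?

Lengthen the PVS2 step until only about 3–5% of frozen tips form shoots. Conditions that give good recovery probably spare infected cells too. Shorter exposure or moderate overexposure costs shoots without clearing this virus, and long exposure still needs the freeze.

Pilot 120, 135 and 150 minutes on your plates, counting organized shoots rather than living tissue. Then freeze well over 180 tips at the time that leaves a few percent. The evidence is thin and comes from foil, so check each regenerant by RT-qPCR at three months and retest negatives after three greenhouse months.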